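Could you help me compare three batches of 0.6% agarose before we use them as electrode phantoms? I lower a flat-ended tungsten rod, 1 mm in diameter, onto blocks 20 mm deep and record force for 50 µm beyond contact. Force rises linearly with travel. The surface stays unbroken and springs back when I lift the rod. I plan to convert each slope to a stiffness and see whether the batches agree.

Go ahead with your plan. Slopes become ambiguous after puncture, when a blunt tip can form conical cracks and compress gel ahead while friction loads the buried shaft. Labs differ on how much each contributes, so check both if you later insert probes. Your surface stays intact, which leaves no crack or buried shaft to consider.

Fit the loading slope S and calculate Young's modulus as E = S(1 − ν²)/d, where d is the rod diameter and ν is about 0.5. Keep speed and temperature constant, sample several sites per block, and compare batches.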